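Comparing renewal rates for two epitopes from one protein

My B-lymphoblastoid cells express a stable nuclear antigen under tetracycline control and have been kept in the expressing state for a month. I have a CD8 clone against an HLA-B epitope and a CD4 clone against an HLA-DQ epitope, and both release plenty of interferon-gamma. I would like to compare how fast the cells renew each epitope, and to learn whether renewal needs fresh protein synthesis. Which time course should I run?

Most people would first switch the antigen off, let presentation fade, and time its return after switching on. That can make class II renewal look days slower than it is, because class II feeds gradually on accumulated protein, which must first build up again.

Strip your presenting cells instead. Class II is considered resistant to the familiar wash of one to three minutes, but a longer, cold treatment can abolish recognition of both classes and leave the cells alive. Your DQ epitope therefore cannot serve as an acid-resistant control.

1. Wash in PBS, then resuspend gently in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for **20 minutes on ice**.
2. Neutralise with excess complete medium and wash several times.
3. Reculture beside unstripped cells with expression on. Sample both immediately, through the first day and for several more days.
4. Fix each sample on collection in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash. This prevents recovery during the assay.
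5. Incubate 100,000 targets with 2,000 T cells and measure interferon-gamma after 18 hours. Titrate peptide to exclude saturation.
6. Calculate (stripped − background)/(unstripped − background), with antigen-negative cells as background. If this does not start near zero, adjust the exposure.
7. Check viability after stripping and reculture, and verify that peptide-pulsed stripped cells stimulate both clones.

For the synthesis question, switch expression off and strip one batch at once and another 48 hours later. The first may show transient class I recovery, probably from leftover messenger RNA and internal complexes. In the second, expect little class I recovery but substantial class II recovery if the protein persists.

Support is limited to a few epitopes in lymphoblastoid lines, so keep the checks. The readout shows lost recognition and does not prove physical peptide removal.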